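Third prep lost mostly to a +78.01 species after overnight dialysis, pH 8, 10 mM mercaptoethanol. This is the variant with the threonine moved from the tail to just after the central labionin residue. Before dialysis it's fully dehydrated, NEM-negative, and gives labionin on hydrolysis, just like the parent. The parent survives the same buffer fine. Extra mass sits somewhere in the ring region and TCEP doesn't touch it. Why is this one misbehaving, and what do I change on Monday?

Leave out the mercaptoethanol on Monday. A TCEP-resistant +78.01 is its Michael adduct on a dehydro residue, whereas a mixed disulfide would be +76.00 and reducible. Your peptide has no free cysteine to protect anyway.

The acceptor is most likely the relocated threonine, now dehydrobutyrine (Dhb). Dhb is normally sluggish, as in the parent's tail, but just after the central labionin residue it can be strongly activated despite the neighboring quaternary carbon, probably because the ring distorts it toward the product's geometry. Overnight in your buffer is then enough to consume most of a correctly cyclized peptide, with all your predialysis checks looking normal.

A less likely candidate is that the move partly interrupts the second cyclization, leaving lanthionine and a reactive dehydroalanine (Dha). That isomer has the same mass and is also NEM-negative, and a mixture would still give some labionin. It is unlikely to explain losing most of the prep if your labionin yield quantitatively matches the parent's.

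Replace dialysis with a desalting column, or C18 cleanup in 0.1% formic acid if the peptide tolerates it. If you must dialyze, use thiol-free buffer at pH 6 and 4 °C. DTT will also add, and TCEP can attack dehydro residues on long exposure. If a protease needs reductant during this step, try 0.1 to 0.2 mM TCEP for an hour or two and clean up immediately.

Before committing the prep, hold small aliquots in the old buffer, the same without thiol, and the new buffer, checking by LC-MS at one hour, four hours and overnight. Keep the rest frozen.

Save the spoiled material for diagnosis, since reversing the addition with base risks further damage. Compare its labionin to lanthionine ratio with the parent's: a similar ratio points to Dhb, while much more lanthionine points to incomplete cyclization. An alanine at the new position is an unreliable control, because it can itself switch labionin formation to lanthionine. Instead, replace the ring-forming serines and cysteine with alanine and confirm that the threonine is still dehydrated. That linear Dhb should react little in the old buffer. If cyclization is incomplete, or the peptide must eventually tolerate thiols, try the threonine further from the central residue and retest.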